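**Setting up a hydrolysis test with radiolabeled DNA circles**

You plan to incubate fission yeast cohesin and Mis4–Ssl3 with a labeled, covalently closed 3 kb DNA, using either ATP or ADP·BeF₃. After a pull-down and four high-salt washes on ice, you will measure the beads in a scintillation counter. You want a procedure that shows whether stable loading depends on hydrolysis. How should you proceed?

**What to notice:** The ADP·BeF₃ sample meets high salt only in the cold. With this analog, cohesin and loader form a DNA-encircling intermediate that stays on circles through such washes, so its counts look like finished loading.

**What to do:** Add a no-nucleotide reaction, and make three aliquots of every washed sample. Count one directly. Incubate one for 60 minutes at 32°C in high salt, trying 500 mM NaCl first. Store the last in matching buffer on ice for 60 minutes. Remove the supernatants before counting.

**How to read the counts:**

- If warming lowers only the analog counts, you have the expected result. The intermediate is lost while ATP-loaded cohesin holds.
- If the analog counts also drop on ice, prolonged salt exposure is sufficient.
- If neither sample drops, the blocked product is stable or the treatment is too gentle.
- If both drop, investigate harsh conditions, shedding from the beads or unfinished loading with ATP.

Accept analog counts as stable loading only when they last through the warm hour together with the ATP counts.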